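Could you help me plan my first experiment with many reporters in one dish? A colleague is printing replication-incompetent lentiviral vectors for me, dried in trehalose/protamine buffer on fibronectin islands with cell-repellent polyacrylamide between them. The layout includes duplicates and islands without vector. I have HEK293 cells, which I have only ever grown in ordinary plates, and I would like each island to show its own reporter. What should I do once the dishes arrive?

The signal on each island arises when cells land on dried vector and are transduced there. The vector appears to stay largely on the surface, so free diffusion is a poor guide to its spread. Rinsing, either beforehand or just after attachment, can increase mixing, perhaps by carrying vector or weakly attached cells to adjacent islands. Your plan should therefore leave out both washes.

Put the dishes on ice, never in the freezer, and seed on the day they are printed. Add the suspension gently to the dry array, using complete medium and aiming for about 40% confluence. Let it stand for half an hour at room temperature. Then transfer it smoothly to 37 °C and 5% CO₂, floating cells and all. The repellent background prevents growth between islands.

Image two or three days later, and calculate the proportion of cells that fluoresce on islands without vector. If it is high, look first for rough pipetting or overgrowth. This advice rests on limited observation, which you can check with rinsed and unrinsed dishes printed together.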